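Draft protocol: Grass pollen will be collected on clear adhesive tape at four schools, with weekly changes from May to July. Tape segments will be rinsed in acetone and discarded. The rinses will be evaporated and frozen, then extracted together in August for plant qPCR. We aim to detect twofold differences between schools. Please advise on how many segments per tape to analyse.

Comments: The number depends on the scatter among segments, and this draft would measure that scatter only after the catch has been separated from its support. Replication averages out random variation, but it cannot repair a loss that every replicate suffers.

The acetone rinse could be such a loss. For fungal spores on adhesive PCR film, extracting the dried residue of an acetone or ethanol soak can eliminate the qPCR signal, whereas beating the film recovers about as much as direct pipetting. The cause is unidentified, so for pollen on your tape this is only a suspicion. If it holds, all four schools would read low or blank, and you would find out in August with no tape left.

Settle recovery before choosing the replication:

1. Before May, dry a tenfold pollen series overnight onto your tape and onto Microseal 'B', which survives beating.
2. Process one set by your rinse. Bead-beat another directly, as loosely folded 3 × 1 cm pieces in 800 µL of lysis buffer, starting with two sets of three 45-second cycles at 4.5 m/s and icing after each set.
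3. Reject any tape whose adhesive comes off in clumps.
4. Extract matching aliquots without tape, plus unused tape. A suitable method should give a tape-to-aliquot copy ratio near one.
5. Apply that method to several segments from pilot field tapes, and calculate the replication from their variance.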